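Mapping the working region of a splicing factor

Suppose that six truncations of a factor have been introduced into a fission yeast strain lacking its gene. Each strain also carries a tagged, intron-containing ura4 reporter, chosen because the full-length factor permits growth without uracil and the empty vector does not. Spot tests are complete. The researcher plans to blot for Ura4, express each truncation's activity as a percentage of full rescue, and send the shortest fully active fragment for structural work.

A ranking made straight from this reporter could be mostly noise and send a partly active fragment for structural work. Colonies need less Ura4 than a blot does, so even full rescue may give a band barely above background. Growth cannot settle the ranking either, because partial activity may clear the threshold.

First establish a measurable gap between the controls. Test reporters with branchpoint-to-acceptor distances of, for example, 12, 16, 21 and 30 nucleotides against full-length factor and empty vector, using plates, RT–PCR and blots. Select an intermediate reporter with ample product under full rescue and clearly less with empty vector. It remains suitable if the empty-vector strain grows. The original reporter will do only if its full-rescue signal is already clear.

Then blot the truncations, including an efficient reporter as a detection control. Using unsaturated, loading-normalized signals, calculate:

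Percent rescue = 100 × (truncation − empty vector) / (full-length factor − empty vector).

Choose the fragment from replicated values, and use the weak reporter's plates as supporting evidence.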